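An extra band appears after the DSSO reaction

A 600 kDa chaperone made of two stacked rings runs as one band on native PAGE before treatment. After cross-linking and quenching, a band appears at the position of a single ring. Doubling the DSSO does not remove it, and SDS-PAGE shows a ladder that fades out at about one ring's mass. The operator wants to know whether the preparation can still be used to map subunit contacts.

The rings may have separated in the tube, or they may have parted only while moving through the gel. Native PAGE cannot distinguish these cases, so discarding now risks wasting intact protein. Gel-induced splitting after DSSO treatment is thinly documented and must be checked for each complex.

To diagnose it, perform gel filtration in physiological buffer on a column that separates 300, 600 and 1,200 kDa. Load similar concentrations of treated and untreated chaperone in consecutive runs.

- If the treated peak overlays the control, collect and digest it. Single rings may reappear when that fraction is run on a native gel.
- If there are new early or late peaks, take only well-resolved double-ring fractions. Remake the sample only when recovery is too low.
- If the untreated chaperone also dissociates, switch to another solution technique at the working concentration.

Stop increasing the reagent. The ladder shows that the chemistry worked, and a ring contact without suitable lysines will stay unbridged at any dose. Finding no links between the rings does not mean that they never touch.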